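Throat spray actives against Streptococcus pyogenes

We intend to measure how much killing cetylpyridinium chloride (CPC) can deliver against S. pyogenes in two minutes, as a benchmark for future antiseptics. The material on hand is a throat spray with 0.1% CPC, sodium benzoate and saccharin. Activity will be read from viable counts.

1. Above all, test a fresh solution of 0.1% CPC with no other ingredients. A benchmark taken from the spray could be too low, making every later candidate look better than it is.

2. Prepare one portion with benzoate and another with saccharin, at the spray's levels, keeping CPC at 0.1%. Benzoate leads because it antagonizes CPC against SARS-CoV-2 in vitro. Extending that to streptococci or saccharin is conjecture, which these tubes will check.

3. Run all three beside the spray and an untreated control at the same pH and soil load, neutralizing at two minutes. Differences then reflect composition.

4. Plate replicates and compute log10(untreated count ÷ surviving count). An additive that repeatedly lowers this value is interfering with CPC.

5. If plates are blank both with and without an additive, repeat that comparison with briefer contact. Total kill can hide partial interference.

6. Adopt the two-minute value for additive-free CPC as the benchmark.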